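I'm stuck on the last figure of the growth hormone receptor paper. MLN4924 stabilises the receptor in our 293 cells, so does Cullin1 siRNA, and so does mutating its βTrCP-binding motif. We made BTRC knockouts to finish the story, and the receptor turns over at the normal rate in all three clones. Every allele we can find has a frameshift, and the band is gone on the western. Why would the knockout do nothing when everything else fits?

Your knockouts almost certainly still have βTrCP2, encoded by FBXW11, which recognises the same motif. MLN4924, Cullin1 siRNA and the motif mutation all block both paralogues, whereas deleting BTRC removes only one.

Treat the clones and parental cells with two independent FBXW11 siRNAs at 10 to 20 nM, confirm knockdown by qPCR, and repeat the chase at 48 to 72 hours. Stabilisation only in the knockouts shows redundancy, while stabilisation in both suggests βTrCP2 dominates. Adding back siRNA-resistant FBXW11, and BTRC separately, would finish the figure. Start with transient depletion, since double knockouts may grow poorly.

If turnover persists, check that β-catenin accumulates. If it doesn't, inhibition is probably incomplete, so try knocking out FBXW11 in your clones. F-box-deleted βTrCP is quicker, but can miss a real target even while stabilising a control, so no effect is inconclusive.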